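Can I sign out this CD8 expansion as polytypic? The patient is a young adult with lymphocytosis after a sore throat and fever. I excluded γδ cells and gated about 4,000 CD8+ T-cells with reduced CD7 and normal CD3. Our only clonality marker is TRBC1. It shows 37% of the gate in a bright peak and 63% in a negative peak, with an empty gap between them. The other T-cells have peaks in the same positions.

Yes, report it as polytypic, with no evidence of restriction in that gate.

TRBC1 alone becomes unreliable when a subset stains dimly. That pattern is often an artefact and stays indeterminate until independently gated cells are assessed by dual TRBC1/TRBC2 staining or another clonality assay. Your gap is empty, so every event can be counted as positive or negative in the usual way.

You gated on other markers, collected plenty of events, and found 37% positive, comfortably within the 15% to 85% limits. This result calls for no extra staining.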